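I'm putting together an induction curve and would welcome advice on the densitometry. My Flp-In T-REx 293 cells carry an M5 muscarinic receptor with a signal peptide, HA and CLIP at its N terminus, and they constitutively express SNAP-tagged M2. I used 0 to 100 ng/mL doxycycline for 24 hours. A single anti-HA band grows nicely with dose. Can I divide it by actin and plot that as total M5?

Please hold off, because that band could be just the immature fraction. In constructs built like yours, anti-HA can fail to see the dominant, N-glycosylated mature receptor, and SDS does not guarantee recognition. If maturation varies with dose, your curve will have the wrong shape.

First, run the same lysates twice, probing one set for HA and the other with an anti-SNAP antiserum that cross-reacts with CLIP. The evidence covers only one construct and one HA antibody, so yours may prove fine.

That antiserum will also see your SNAP-M2, near 80 kDa. Include parental cells and cells expressing each receptor alone, and resolve any overlap before quantifying.

Next, induce one dish with about 6 µM tunicamycin present from the start. On the anti-SNAP/CLIP blot, the slower M5 band that yields to a faster one is your mature form.

Subtract background and plot (mature M5 + immature M5) / actin from that blot. Plot mature / (mature + immature) alongside it to reveal changes in processing. If HA misses the upper band, no established correction factor can rescue the original curve.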